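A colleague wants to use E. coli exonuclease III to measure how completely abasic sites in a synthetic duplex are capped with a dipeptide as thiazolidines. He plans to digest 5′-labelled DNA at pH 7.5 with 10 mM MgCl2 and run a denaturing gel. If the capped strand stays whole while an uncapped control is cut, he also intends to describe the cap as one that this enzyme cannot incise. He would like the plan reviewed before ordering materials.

He should add a low-magnesium reaction before making that claim. Exonuclease III shares the buffer preference of human APE1, which barely incises this adduct in standard buffer but cuts it at 0.1 mM MgCl2 and pH 6.8. For APE1, magnesium is the major obstacle and pH the lesser one. Cleavage of the uncapped control cannot show that a buffer suits the capped lesion.

The two buffers should be 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Each needs 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. He must count any EDTA arriving with the DNA or enzyme, since it ties up magnesium.

The adduct is heat-labile. He can anneal it at 4°C for ten minutes, using 60 fmol of labelled strand and 200 fmol of complement for each 10 µl reaction.

Next, he should titrate the enzyme at 30°C in the low-magnesium buffer. If incision levels off, he should hold that dose and take samples between 5 and 40 minutes. The rate may differ in his sequence.

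Controls should include capped DNA without enzyme, capped DNA with enzyme and 10 mM EDTA, uncapped abasic DNA, and a lesion-free duplex. The last reveals how much strand loss comes from exonuclease digestion.

After 20% urea-PAGE, he should quantify the capped band itself, because uncapped contaminant gives the same 5′-labelled incision product. He should then repeat the assay with a 3′ label. A peptide-bearing downstream fragment migrating behind the abasic product demonstrates true incision. Finding only the abasic-sized fragment points to cap reversal or contamination.

The plan should go ahead with these additions. He should call the cap resistant in the tested buffers only if it outlasts excess enzyme and prolonged incubation in both, with the uncapped control cleaved.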